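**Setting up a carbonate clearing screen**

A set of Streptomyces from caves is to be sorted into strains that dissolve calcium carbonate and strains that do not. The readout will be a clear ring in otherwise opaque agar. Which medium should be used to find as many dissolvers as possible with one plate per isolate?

Most people would first add glucose to drive acid production. On minimal agar, however, glucose shuts down clearing in many cave Streptomyces, leaving roughly a third as many positives. It does bring out halos in some strains on dilute nutrient agar, but that medium detects far fewer dissolvers than sugar-free minimal agar. Putting glucose in every plate can therefore cost you most of the strains you want. For your single plate, use minimal agar with 2 g/l CaCO₃, omit the sugar, and read the rings after 4 weeks at 28°C.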